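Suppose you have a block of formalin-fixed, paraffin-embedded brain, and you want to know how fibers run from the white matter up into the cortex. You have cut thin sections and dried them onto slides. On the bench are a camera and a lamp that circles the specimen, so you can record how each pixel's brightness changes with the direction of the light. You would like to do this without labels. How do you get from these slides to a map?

Put them under the camera with the wax still in place. Your histology training says to reach for xylene, but computational scattered light imaging depends on refractive index differences, and a dewaxed, unstained section is almost transparent. You would still measure white matter, so everything would seem fine, while the cortical orientations sank into noise. Staining brings back only some of them.

So clean the bare glass and set the exposure on the waxed section, which will be bright. Hold that exposure, illuminate at about 45°, and photograph a full circle in 10–15° steps. Divide each frame by a blurred, normalized diffuser image from the same angle. At each pixel, find two peaks roughly 180° apart. Their mean angle, modulo 180°, is your fiber orientation. Look at the cortical map before you let any solvent near the slide.

Why does wax help? It probably raises the contrast around fibers, including unmyelinated ones. That explanation is unconfirmed, and evidence for the benefit is limited, so try scanning a spare section before and after dewaxing.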